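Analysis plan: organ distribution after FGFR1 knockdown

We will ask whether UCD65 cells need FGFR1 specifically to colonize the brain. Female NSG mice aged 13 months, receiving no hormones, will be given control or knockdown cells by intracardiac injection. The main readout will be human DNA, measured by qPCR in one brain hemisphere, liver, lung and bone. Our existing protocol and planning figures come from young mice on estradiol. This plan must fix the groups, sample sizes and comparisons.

**Expected burden.** Aged mice given control cells will be presumed to develop systemic disease. Extrapolating from young mice would predict little tumor without estradiol, but UCD65 grows in aged NSG females unsupplemented, with or without ovaries. We expect extracranial growth in virtually all and brain lesions in roughly four of five. Assay background will therefore come only from uninjected mice.

**Pilot.** Aged and young ovariectomized mice will be followed without estradiol for three to four months. Aged rates will replace our assumptions if growth is greater there. If young mice do at least as well, we will reconsider whether growth requires aged hosts. If both remain clear, we will verify the cells in young supplemented mice.

**Groups.** Each construct will enter four hosts: ovariectomized mice under 12 weeks with or without estradiol, and unsupplemented mice over 52 weeks with or without ovaries.

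**Numbers.** Initial enrollment is N = k/(s × p). For k = 8 brain-affected control survivors, survival s = 0.65 and incidence p = 0.8, each aged arm needs 16 mice. Age-related deaths will be reported by arm.

**Measurements.** After left ventricular injection of 500,000 luciferase-labeled cells, head and body signals will be tracked separately against tumor-free animals. Mice will be euthanized at the systemic burden limit, at 15% weight loss, or for neurological deficits or impaired eating or drinking. A blinded reader will count lesions in the hemisphere not used for qPCR, in six 20 μm sagittal H&E sections at 300 μm intervals.

**Comparisons.** Knockdown effects will be estimated separately for brain and extracranial tissues within each host. FGFR1 knockdown reduces only brain disease in young supplemented mice, but extracranial disease too in aged unsupplemented mice, a difference that could reflect either age or estrogen status. We will call the dependency brain-specific without naming a host only if extracranial burden is spared in both.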